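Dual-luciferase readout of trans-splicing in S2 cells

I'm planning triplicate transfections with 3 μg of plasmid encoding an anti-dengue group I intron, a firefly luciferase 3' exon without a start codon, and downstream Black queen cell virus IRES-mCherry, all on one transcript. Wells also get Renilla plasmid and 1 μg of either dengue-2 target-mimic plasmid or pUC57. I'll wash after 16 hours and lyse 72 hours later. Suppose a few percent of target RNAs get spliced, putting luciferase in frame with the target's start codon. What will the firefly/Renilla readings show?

The dual-luciferase assay was built around ordinary mRNAs in mammalian cells, so I ask what carries over. S2 cells lyse readily, have no meaningful luciferase background and grow at a temperature that suits both enzymes. With transient plasmids still supplying RNA, both should remain measurable at 88 hours. The less ordinary requirement is that the abundant unspliced transcript stays nearly dark.

Could it make luciferase without a start codon? If ribozyme and target RNAs are similarly abundant, leakage would need to reach roughly a few percent of normal translation to rival the spliced product. Scanning ribosomes must first negotiate a long, structured intron with its own start and stop triplets, while initiation at internal luciferase methionines removes amino-terminal residues important for activity. I expect some background, but probably well below that level, and the pUC57 wells measure it directly.

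I also wonder whether the IRES-mCherry extension could alter folding, stability or translation. It might shift the absolute yield, but it lies beyond roughly 1.6 kb of luciferase sequence, and the assumed few percent splicing already includes any effect on ribozyme folding. The IRES directs translation downstream into mCherry, so it doesn't supply luciferase with a start. It would have to nearly silence the spliced message to erase the signal, and upstream cistrons in such constructs normally translate well. That message acquires the target's capped leader and start codon, giving it what a ribosome needs.

I therefore expect firefly/Renilla to be clearly higher with the dengue-2 target mimic than with pUC57, which should give a low but probably nonzero baseline. A few percent splicing is ample for so sensitive an enzyme. The increase will report target-dependent trans-splicing in relative terms, although its size won't translate directly into a percentage of targets spliced.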